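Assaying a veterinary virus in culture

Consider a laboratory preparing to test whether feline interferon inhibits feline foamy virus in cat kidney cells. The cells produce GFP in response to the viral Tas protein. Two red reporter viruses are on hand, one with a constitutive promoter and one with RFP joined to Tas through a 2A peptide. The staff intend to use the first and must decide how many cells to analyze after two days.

It is tempting to expect nearly every red cell to turn green. However, a constitutively marked foamy virus can activate the indicator in only about a tenth of the cells it labels, even in a permissive line. A Tas-linked marker gives high overlap because it reveals only cells making Tas. Whether the feline system has such a gap must be measured.

Inoculate cultures sparsely with each virus, add raltegravir to 10 μM after one day to block spread, and measure overlap on the second and fourth days. When only the constitutive virus scores low, plan around its value. When both do, check the indicator by introducing Tas independently. Two high scores permit smaller samples, while a rising score calls for allowing more time for activation.

To obtain k double positives, analyze k/(f × p) cells, with f the red fraction and p its green share. Pending the pilot, budget p at 0.1, or 0.01 for strong inhibition. At f = 0.02, 400 events then require 200,000 or two million cells.

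Inhibition may appear in titer, share or both, depending on the marker. Size treated and untreated samples separately, and report both quantities.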